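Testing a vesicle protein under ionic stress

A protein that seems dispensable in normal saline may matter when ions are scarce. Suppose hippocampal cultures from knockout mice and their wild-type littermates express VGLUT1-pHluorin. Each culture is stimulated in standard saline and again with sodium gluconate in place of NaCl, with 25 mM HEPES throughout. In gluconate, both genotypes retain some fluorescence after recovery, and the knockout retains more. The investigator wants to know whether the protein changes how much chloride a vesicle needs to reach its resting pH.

Retained fluorescence cannot answer this until the buffer has been varied. A recycling vesicle takes in bath solution and must titrate the HEPES it contains. With normal chloride, this load hardly affects the endpoint. With little chloride, pumping appears to stall early, so trapped buffer determines how far the pH falls. Equal HEPES concentrations therefore do not make the comparison safe.

For each genotype, record in chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Apply solutions just before imaging. Scale traces from zero at baseline to one at the end of stimulation, and fit F(t) = P + (1 − P)exp(−t/τ), leaving the plateau P free.

Measure acidification speed separately by applying pH 5.25 MES saline immediately after stimulation and fitting the decay of the unquenched signal, sampled at about 5 Hz.

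In wild-type boutons, expect the plateau to vanish with less HEPES or with methanesulfonate, while acidification stays slow. Evidence for this pattern is limited, and the knockout may differ. Call a phenotype chloride-dependent only if it survives both substitutes and both buffer levels.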